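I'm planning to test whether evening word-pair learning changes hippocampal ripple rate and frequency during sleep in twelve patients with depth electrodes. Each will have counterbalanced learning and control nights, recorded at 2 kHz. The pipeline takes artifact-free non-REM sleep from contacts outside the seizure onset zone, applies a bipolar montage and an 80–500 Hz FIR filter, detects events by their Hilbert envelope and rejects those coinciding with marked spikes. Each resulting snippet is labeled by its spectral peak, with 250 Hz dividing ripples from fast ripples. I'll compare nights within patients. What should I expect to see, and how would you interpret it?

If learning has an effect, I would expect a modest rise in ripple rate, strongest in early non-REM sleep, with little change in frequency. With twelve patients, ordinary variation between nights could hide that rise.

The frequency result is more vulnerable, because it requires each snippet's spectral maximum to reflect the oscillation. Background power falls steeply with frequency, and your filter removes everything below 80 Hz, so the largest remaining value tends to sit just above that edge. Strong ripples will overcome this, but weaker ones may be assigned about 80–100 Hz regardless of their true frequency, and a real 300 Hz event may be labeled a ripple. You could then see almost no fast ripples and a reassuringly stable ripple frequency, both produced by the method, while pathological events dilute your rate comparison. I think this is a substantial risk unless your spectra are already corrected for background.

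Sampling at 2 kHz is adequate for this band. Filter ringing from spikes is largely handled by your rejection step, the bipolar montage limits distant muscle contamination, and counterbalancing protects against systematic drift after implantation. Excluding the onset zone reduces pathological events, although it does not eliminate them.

The ripple label has an upper boundary, but what enforces its lower one? Only the filter does, and a brief burst has a broad spectrum, so strong gamma at 65 or 70 Hz can put enough energy above 80 Hz to trigger detection. Being a real oscillation, it would survive spike rejection and background correction. If learning changes gamma, you could report altered ripple rate and frequency with no change in ripples. How often this happens has to be measured in your recordings.

Use the filtered trace only to time events. Find each background-corrected peak in the unfiltered bipolar signal, searching down to about 50 Hz after handling mains noise. Label distinct peaks below 80 Hz as gamma, those from 80 to 250 Hz as ripples and higher ones as fast ripples, then compare each class within patients. A rise that persists among true ripples would support learning-related recruitment, though not replay, while a rise confined to gamma would be a different finding.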